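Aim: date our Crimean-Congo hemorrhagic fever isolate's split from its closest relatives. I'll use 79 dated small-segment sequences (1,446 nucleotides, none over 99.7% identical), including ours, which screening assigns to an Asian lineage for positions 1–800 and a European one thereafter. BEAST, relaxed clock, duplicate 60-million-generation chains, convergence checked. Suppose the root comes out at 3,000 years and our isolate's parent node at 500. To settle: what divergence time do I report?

Report neither figure as the divergence time. The isolate appears recombinant, so its two regions have different closest relatives and potentially different split dates. A single tree forces a compromise placement, and the conflicting sites, with 45% of the sequence coming from another lineage, can lengthen its branch and inflate the 500-year estimate. The 3,000-year root describes the whole sample and may also be distorted. Convergence cannot rescue the wrong model.

Confirm the breakpoint, screen the other sequences, and date positions 1–800 and 801–1,446 on separate trees, checking temporal signal in each. Report two divergence times with 95% highest posterior density intervals, one from the Asian relatives and one from the European.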